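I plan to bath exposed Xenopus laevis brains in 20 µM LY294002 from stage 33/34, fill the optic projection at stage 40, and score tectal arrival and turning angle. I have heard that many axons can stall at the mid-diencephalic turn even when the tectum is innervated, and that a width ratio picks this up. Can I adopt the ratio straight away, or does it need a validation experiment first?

A normal tract is about as wide beyond this turn as at it, whereas partial stalling roughly halves the width beyond. The ratio detects that narrowing in your preparation, so adopt it now. On blinded lateral images of every well-filled brain, divide the greatest width beyond the turn by the perpendicular width at the turn, and compare with solvent controls. Inspect both widths, since spreading at the turn also lowers the ratio. It is not established as more sensitive than angle or length, so run it alongside your planned scores.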